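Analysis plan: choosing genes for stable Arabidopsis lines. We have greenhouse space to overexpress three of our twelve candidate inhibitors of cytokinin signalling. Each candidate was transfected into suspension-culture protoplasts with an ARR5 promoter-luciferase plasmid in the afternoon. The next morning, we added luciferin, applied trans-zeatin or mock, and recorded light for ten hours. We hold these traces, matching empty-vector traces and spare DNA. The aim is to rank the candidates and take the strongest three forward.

The existing traces will not decide the ranking. Overnight incubation raises basal light and masks most induction, presumably because luciferase accumulates. The reporter also responds weakly alone, as endogenous B-type regulators appear limiting. A ranking could therefore mostly reflect noise.

We will repeat the transfections with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate per 200,000 protoplasts, using equal total DNA and four to six replicates. Controls will include reporter alone, ARR2 without candidate, candidates without ARR2, and ARR2 with wild-type or non-phosphorylatable ARR22.

Six hours after transfection, we will split each sample, add 200 µM D-luciferin and begin reading every five minutes. Paired wells will receive 1 µM trans-zeatin or mock at hour seven, and recording will end at hour seventeen.

From post-treatment areas under the curve, we will calculate S = AUC(zeatin) − AUC(mock) and rank expressed candidates by 1 − S(ARR2 plus candidate)/S(ARR2). Because excess ARR2 might hide weak inhibitors, an ARR22 titration must show detectable partial inhibition before we trust intermediate ranks.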